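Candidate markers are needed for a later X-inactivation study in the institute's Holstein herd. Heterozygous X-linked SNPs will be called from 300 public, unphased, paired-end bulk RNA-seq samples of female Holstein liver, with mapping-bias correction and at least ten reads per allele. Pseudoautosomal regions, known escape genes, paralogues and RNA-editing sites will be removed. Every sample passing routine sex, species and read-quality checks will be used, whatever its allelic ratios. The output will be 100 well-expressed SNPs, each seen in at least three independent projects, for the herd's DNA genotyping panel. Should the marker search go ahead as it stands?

The first consideration is whether RNA can reveal heterozygosity on a chromosome that is silenced in one copy per cell. Inactivation in bovine somatic tissue is broadly random, and a piece of liver contains many cell lineages, some expressing the maternal X and some the paternal. Both alleles should therefore appear in most bulk samples from heterozygous cows. Phase is unnecessary because each site is judged separately.

Animals that yield a call will nevertheless differ from those that do not in more than genotype, since ten reads per allele favours balanced inactivation and deep sequencing. A cow with a 95:5 ratio needs about 200 reads to reach that threshold, against a few dozen for a balanced animal. This would bias any estimate of how common skewing is. Here, however, the product is a list of positions. A common SNP missed in one skewed cow can be found in others among the 300, and herd heterozygotes will be identified from DNA, so skewed animals remain available to the later study.

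Two alleles could also appear without true heterozygosity. Paralogues and editing, the main reproducible causes, are already excluded. Pooled or cross-contaminated libraries could misrepresent an individual's genotype, but the alleles would still be real cattle variants. Sporadic sequencing errors are unlikely to reach ten reads at the same position in three independent projects, and an occasional false site would merely prove monomorphic on the panel.

Finally, the public animals come from different herds and sires than the institute's cows. Holsteins are closely connected through widespread artificial insemination, and recurrence across projects favours common variants, so most candidates should segregate locally. With 100 markers, losing a minority should still leave many informative sites in a typical cow.

None of these effects is large enough to compromise a candidate list, and confidence in obtaining a useful panel is high. The marker search should go ahead as it stands.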